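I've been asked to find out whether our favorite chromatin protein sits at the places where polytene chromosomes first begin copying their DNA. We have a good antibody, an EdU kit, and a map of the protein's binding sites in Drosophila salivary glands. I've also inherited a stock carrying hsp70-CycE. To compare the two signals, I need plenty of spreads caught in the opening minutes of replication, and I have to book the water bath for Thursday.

What I need most is for the nuclei to start together, since a nucleus an hour into S phase says little about where it began. That makes the bath temperature my main decision. I would normally set 37 °C, but that gives late, straggling entry. The probable explanation is that such a shock blocks general transcription and cells recover at different rates. Waiting until everything labels would leave me with a mixture of stages. At 35 °C, transcription is running again by the end of the pulse, and entry fits within roughly 20 minutes. So I'll book 35 °C.

First I'll pick third instars that are about to pupate. Their glands have mostly stopped endocycling but can manage another round, whereas younger glands would confuse me with their own S phases.

I'll hold them at 35 °C for 30 minutes in a damp, ventilated tube, keeping the animals below the waterline, and then move them to room temperature. Dissecting 70 minutes after the pulse should catch the first entrants, and 90 minutes should catch nearly all. The glands go into 4 µM EdU in PBS for 7–10 minutes and straight into fixative, ready for spreading and staining.

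I shouldn't trust that clock yet. The support for 35 °C is qualitative, and the times apply to SuUR mutants raised at 18 °C. I'll sample our stock every ten minutes from 60 to 100, with unheated larvae of the same stage, and take the first time at which almost every nucleus looks early. That means faint general label, a few dozen bright sites in puffs and loose regions, and dark compact bands, followed by brighter paired stripes. I'll set aside nuclei labeled only in thick bands and the chromocenter as probable natural leftovers.

Nothing gets collected beyond three hours, when induced replication seems to stall and becomes hard to tell from natural replication. Before claiming any overlap with our protein, I'll confirm that those loci also label early in unheated glands.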